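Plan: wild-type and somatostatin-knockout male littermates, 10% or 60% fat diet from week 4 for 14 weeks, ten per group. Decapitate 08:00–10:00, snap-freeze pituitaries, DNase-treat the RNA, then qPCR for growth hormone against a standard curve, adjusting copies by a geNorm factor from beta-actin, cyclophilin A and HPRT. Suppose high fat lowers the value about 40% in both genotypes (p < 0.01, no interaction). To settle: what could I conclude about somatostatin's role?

The standard curve converts each threshold cycle into a copy number, and the geNorm factor, based on the geometric mean of the three reference genes, corrects for differences in RNA input and reverse transcription. The final value is therefore growth hormone mRNA relative to those references.

Could the diet have raised the references and produced a false fall? To account for a 40% drop, all three would have to rise about 1.7-fold together, or one alone would have to rise roughly 4.6-fold. A coordinated shift that large in genes for the cytoskeleton, protein folding and purine salvage is implausible in the pituitary, and one gene moving that far would stand out in the geNorm stability ranking. A steady effect of genotype on the references would cancel from the diet comparison within each genotype. The fall can be taken as real.

I could conclude that somatostatin is not required for high-fat feeding to lower pituitary growth hormone mRNA in these male mice. If increased somatostatin signalling were the essential route, the knockouts should have been protected, yet they lost the same proportion as their littermates. The similar size of the two falls is the main evidence, since a nonsignificant interaction with ten per group could still hide a small contribution. I would report the reduction in each genotype with its confidence interval and state that the diet can suppress this transcript through a somatostatin-independent route.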